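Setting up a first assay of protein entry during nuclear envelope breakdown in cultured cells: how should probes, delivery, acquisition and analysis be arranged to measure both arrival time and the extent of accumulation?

I'd image your protein alongside an inert reference in the same cell, using a flat line such as U2OS. Use a green protein, far-red 70 kDa dextran and stably expressed H2B-mCherry. The dextran reports both envelope permeabilization and the apparent enrichment caused by organelle exclusion.

Remove free dye, spin the mixture hard, and microinject the cytoplasm in G2, starting around 1 mg/ml of each probe. Allow an hour or two for recovery, and reject cells with nuclear dextran before prophase. Bead loading is easier for large numbers, while low-level expression suits proteins that purify poorly.

Record at 37°C on a confocal, taking three to five planes every 5 to 10 seconds from prophase, then every 30 seconds once entry plateaus. Avoid saturation, check bleed-through with single labels, and confirm that mitosis takes its usual time.

Subtract background and measure the ratio of nuclear region to cytoplasm in each channel, treating chromosomes separately. Set time zero at the onset of dextran entry. Report arrival as the time to half of each probe's own rise, and accumulation as the protein's plateau ratio divided by the dextran's. Aim for about 20 cells over three days.

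Larger probes tend to enter later, so run an inert protein of similar hydrodynamic size before interpreting a delay as regulation.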